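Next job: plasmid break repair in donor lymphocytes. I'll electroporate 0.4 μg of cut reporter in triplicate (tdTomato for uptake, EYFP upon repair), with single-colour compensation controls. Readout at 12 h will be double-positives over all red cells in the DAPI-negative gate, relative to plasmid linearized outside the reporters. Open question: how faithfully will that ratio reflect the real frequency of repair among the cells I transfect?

Let's draw two arms, one cut so that EYFP needs repair and one cut outside the reporters, and ask what could affect them unequally.

We start with the pulse, buffer and DNA. Electroporation kills some lymphocytes, and foreign DNA triggers innate sensing, while free ends invite nucleases and damage signalling. But both arms receive the same pulse and the same dose of linear DNA, so these effects should largely cancel, provided we purify both digests alike. DAPI could enter freshly porated cells, but survivors will have resealed long before 12 hours.

Now we add the proteins. Could making EYFP as well as tdTomato kill the repairers? To turn a true 30% into 20%, we would need about 40% extra mortality among them. That is implausible from a second well-tolerated fluorescent protein expressed for only a few hours. Our reference cells also make both, so normalization would offset some of any penalty.

Then we reach detection. Compensation handles spectral overlap, and the reference accounts for red cells too dim to show yellow. Repair delays EYFP slightly, so late events will be missed. We also score a cell as positive whether it repairs one plasmid or several. That would matter greatly for a per-molecule rate, but we are asking about cells, and matched delivery keeps the comparison fair.

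So we should expect the ratio to be a reasonably faithful measure of the fraction of viable transfected cells that have restored the reporter by 12 hours, with perhaps a small undercount of late repair. If the test gives 24% double-positives and the reference gives 80%, we report 30%. Preferential death of repairers is unlikely to shift that appreciably, and we can run it as planned.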